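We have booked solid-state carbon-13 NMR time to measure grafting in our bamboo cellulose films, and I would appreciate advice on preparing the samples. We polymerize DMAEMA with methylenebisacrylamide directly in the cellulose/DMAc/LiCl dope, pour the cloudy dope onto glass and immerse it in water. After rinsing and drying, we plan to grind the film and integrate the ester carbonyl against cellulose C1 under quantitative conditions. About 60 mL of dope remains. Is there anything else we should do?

A cloudy dope made with a divinyl crosslinker probably carries PDMAEMA microgel. Your water bath seals it into the film, where its carbonyls count just like those of grafts. Even perfectly quantitative NMR could then be measuring mostly unattached polymer.

Prepare the rotor sample from the remaining dope, where these roughly 30 µm particles are still removable. Thin it to five times its volume with water-free DMAc/LiCl (about 6.6 wt% LiCl). Give it 10 minutes at 1,450 × g, retain the sediment, and put the liquid through a 10–16 µm glass filter. Now regenerate the cellulose in excess water, leach it for five days with changes every other day, and dry it fully under vacuum.

Use this material's carbonyl/C1 integral ratio, and run an ordinary film alongside it, since the size of the error in your films is unknown. Wash, dry and weigh the sediment too. A C1 signal there warns that the soluble portion may not represent all your cellulose. Fine gel can escape filtration, so avoid claiming that the ratio proves bonding.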